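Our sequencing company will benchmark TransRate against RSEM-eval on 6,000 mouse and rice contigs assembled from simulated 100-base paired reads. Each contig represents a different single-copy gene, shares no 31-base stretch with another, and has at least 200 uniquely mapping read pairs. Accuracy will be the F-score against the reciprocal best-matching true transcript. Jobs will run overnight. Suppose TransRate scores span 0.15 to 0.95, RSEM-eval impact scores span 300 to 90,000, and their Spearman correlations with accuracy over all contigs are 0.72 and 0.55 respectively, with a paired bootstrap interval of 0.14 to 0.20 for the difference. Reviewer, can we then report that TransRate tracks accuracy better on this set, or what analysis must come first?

The observed difference is 0.72 minus 0.55, or 0.17. With 6,000 contigs, each correlation has a standard error near 0.01, so a paired interval extending 0.03 either side is plausible, and the gap is about eleven standard errors from zero. Pairing correctly accounts for both scores being compared with the same accuracy values.

That interval would be too narrow if the contigs came in related clusters, such as isoforms or fragments of one transcript. Here each represents a different single-copy gene. The absence of shared 31-base stretches also largely removes competition for reads and ambiguity in reciprocal matching. Sparse evidence is unlikely to matter either, since 200 pairs supply 40,000 bases, or twentyfold coverage of a 2-kb contig.

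The score ranges differ greatly, about sixfold against 300-fold, but Spearman correlation uses only ranks, so taking logarithms or rescaling would change nothing. More substantively, the impact score accumulates likelihood over reads and therefore tends to grow with abundance and length, whereas the F-score is bounded. An abundant, imperfect contig can outrank a scarce, perfect one. This could explain much of the gap, but it would be a real property of the score when used to rank accuracy. Conditioning on read count would answer a different question and could not undo the comparison over all contigs.

Pooling mouse and rice likewise defines the population being described, without implying the same advantage within each species. Simulated reads and the exclusion of difficult genes limit generalization, but the proposed statement is already confined to this set.

The claim is supported with high confidence, and no further analysis must come first. Report that, across these 6,000 simulated, well-covered, single-copy contigs, TransRate scores tracked F-score accuracy better than raw RSEM-eval contig impact scores, with Spearman correlations of 0.72 and 0.55 and a paired bootstrap interval of 0.14 to 0.20 for the difference.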